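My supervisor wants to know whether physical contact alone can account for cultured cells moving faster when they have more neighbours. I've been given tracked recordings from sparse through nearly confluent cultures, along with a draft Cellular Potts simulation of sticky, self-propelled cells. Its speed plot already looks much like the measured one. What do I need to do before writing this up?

The resemblance isn't enough, because the model might achieve it by cheating. Its cells are just labelled lattice sites, and one can have an acceptable area and perimeter while lying in several pieces. Those pieces can leak past cells that ought to stop them. Neither centroid paths nor extra seeds would tell me.

I'll begin by colouring cells individually and playing the densest runs. At every density, I'll record what fraction have more than one connected piece, taking care over cells that wrap around the boundary.

The deciding test comes next. I'll repeat the entire series, identical except for a connectivity constraint, and see whether the slope flattens or flips. Forbidding moves could also hamper lone cells, so I'll verify their motility and retune if necessary. I can't assume how large the problem is, so I'll vary propulsion and contact energies over sensible values. Acceleration that departs with fragmentation gets no biological interpretation. Acceleration that remains earns a search for its cause, removing one ingredient at a time.

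For comparison with the recordings, I'll match densities actually counted in each field, skip the settling period, and sample roughly every 50 Monte Carlo steps so that lattice flicker doesn't count as travel. Persistence time τp comes from fitting φ·exp(−τ/τp) to ⟨e(t)·e(t+τ)⟩, where e is the unit heading, excluding τ = 0 and inspecting the result. Faster cells with no gain in τp would deepen my doubts. Clusters and alignment between neighbours deserve comparing too, although streaming alone distinguishes little.

If whole cells can't match the data, I'll look to the microscopy for missing behaviour. Pulling pseudopods with adhesive tips are a candidate, though the evidence is a partial, qualitative match for a single clustering cell line. At best, my write-up can say that contact suffices in the model. Whether secreted factors contribute remains an experimental question.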